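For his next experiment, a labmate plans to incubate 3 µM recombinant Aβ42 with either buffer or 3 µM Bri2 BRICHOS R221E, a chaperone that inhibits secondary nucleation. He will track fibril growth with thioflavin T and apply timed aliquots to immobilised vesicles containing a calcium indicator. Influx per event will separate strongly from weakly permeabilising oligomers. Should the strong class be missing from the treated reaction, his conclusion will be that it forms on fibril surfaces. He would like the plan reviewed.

He should expect the strong signal to vanish, but his conclusion will not follow. With recombinant Aβ42 in this assay, one equivalent of BRICHOS R221E added at the start abolishes that signal. The chaperone also suppresses the activity of strong oligomers that already exist, so their silence cannot reveal where they were made.

The most important addition is a test on preformed material. He should take an untreated sample halfway through aggregation, when both classes are present, and split it. One half gets one molar equivalent of BRICHOS and the other gets the same volume of buffer. After an incubation kept short to limit new aggregation, he should assay both alongside BRICHOS alone, scoring each class separately.

For an inhibitor that leaves activity intact, reduced formation is the likelier reading, and seeding is the way to confirm the route. With BRICHOS, strong activity falls, so he should budget for all three of these experiments:

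1. He should collect time courses at 2, 3 and 5 µM Aβ42 and fit each class together with the fibril growth curves. The model must allow primary formation, which needs no fibrils, because models dominated by secondary nucleation miss the early strong signal.
2. He should compare unseeded reactions with reactions containing sonicated fibrils at 1.5% or 2.5% of the monomer concentration. Seeds favour secondary products, and seeded Aβ42 gives mostly the weak class and little of the strong.
3. He should repeat the inhibition with M1, an unrelated small-molecule inhibitor of secondary nucleation, at 0, 5 and 20 µM with 3 µM peptide. M1 lowers the weak class and leaves the strong one dominant, the reverse of BRICHOS.

It is therefore the weak class that behaves as a secondary product. The strong class probably comes from primary nucleation, although it keeps rising until the midpoint and fibril surfaces may contribute. He should describe the BRICHOS result as lost activity and assign an origin only where the three experiments agree.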